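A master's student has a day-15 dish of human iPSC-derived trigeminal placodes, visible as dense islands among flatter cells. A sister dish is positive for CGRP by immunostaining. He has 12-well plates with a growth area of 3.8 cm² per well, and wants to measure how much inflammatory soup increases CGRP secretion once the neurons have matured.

Placode-derived neurons appear to need the neighboring flat cells in order to remain peptidergic.

**1. Which cells should he passage, and why?**

He should passage all of them. Taking only the islands seems a sensible enrichment, but their early CGRP would fade as they became non-peptidergic nociceptors. Keeping both populations preserves CGRP and its release in response to soup.

**2. How should he set up each well?**

He gently reduces the full culture to single cells using Accutase. Each Matrigel-coated well receives 200,000 cells/cm² × 3.8 cm², or 760,000 cells of all types. The medium contains forskolin (2 µM), BDNF (20 ng/mL), ascorbic acid (0.2 mM), N2 and B27 without vitamin A.

**3. How will he know that it worked?**

The early stain does not distinguish the fates, and the approach has had little testing, so he needs his own check from day 55 onward. Most cells bearing a neuronal marker should also contain CGRP. With forskolin matched, 24 hours of soup should give an ELISA value around three to five times that of vehicle.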